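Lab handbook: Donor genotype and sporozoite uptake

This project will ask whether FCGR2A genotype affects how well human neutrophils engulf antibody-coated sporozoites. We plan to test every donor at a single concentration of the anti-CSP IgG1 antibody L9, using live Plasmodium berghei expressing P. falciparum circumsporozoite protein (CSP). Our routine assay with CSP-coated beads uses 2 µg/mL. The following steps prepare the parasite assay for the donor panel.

Start at 5 ng/mL L9, and titrate before fixing the panel's dose. Neutrophils take up these sporozoites robustly at that concentration, although bead uptake largely disappears below 100 ng/mL. The bead dose might saturate uptake and conceal genotype differences.

1. Spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes, then shake for 25 minutes at 37°C.
2. Add 10,000 neutrophils without washing, spin at 2,500 g for 5 minutes, and incubate for 25 minutes. Keep these steps constant, since handling may contribute to the sensitivity.
3. Include matched L9-N297G for every donor. It coats parasites without driving uptake, so a working assay must clearly exceed it.
4. Once 5 ng/mL works, test 125, 25, 5, 1, 0.2 and 0.04 ng/mL in pilot donors, because the midpoint could lie on either side. Add 1 µg/mL as a bead-active reference, and check viability, since high antibody doses can kill sporozoites.
5. Run the panel at a dose on the rising part of that parasite curve, where donor differences have room to show.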